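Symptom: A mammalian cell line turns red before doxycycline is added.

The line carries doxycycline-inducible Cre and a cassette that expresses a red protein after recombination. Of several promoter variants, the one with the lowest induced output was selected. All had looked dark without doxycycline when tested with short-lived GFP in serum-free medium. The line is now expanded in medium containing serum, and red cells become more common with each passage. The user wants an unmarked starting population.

**Likely cause:** Cre is being made during expansion. Low induced output does not guarantee low basal output, because weakening a promoter can also impair repression. Yeast GALL, for example, leaks more in raffinose than the much stronger GAL1. Your test also used a reporter that hides faint expression, and it omitted serum, which can contain tetracyclines.

**Remedy:**

1. Put each variant, as a verified single copy at the same locus, in front of GFP without a degron.
2. Measure steady-state fluorescence in the actual expansion medium, including the same serum lot.
3. Subtract the signal of reporter-free cells in that medium. Divide by the corrected, fully induced signal of one common reference promoter.
4. Check switching with short-lived GFP, and choose the tightest variant that responds adequately.
5. Rebuild the line, then count red cells before induction and in an untreated culture at the endpoint. If too many appear, shorten expansion or add ligand control of Cre activity.

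Yeast rankings do not predict mammalian ones, so rely on your own measurements.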